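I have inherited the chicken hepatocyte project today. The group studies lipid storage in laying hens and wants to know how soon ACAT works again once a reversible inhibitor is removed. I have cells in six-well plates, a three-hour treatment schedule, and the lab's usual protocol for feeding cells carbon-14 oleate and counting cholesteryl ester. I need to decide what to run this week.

Blocking ACAT will pile up cholesterol beside it, so feeding oleate after washout would exaggerate recovery, perhaps beyond vehicle. I need equal substrate everywhere. I will solubilize each time point in 2.5% CHAPS with 1 M KCl, dilute into phosphatidylcholine-taurocholate micelles carrying excess cholesterol, and supply labeled oleoyl-CoA for ten minutes at 37°C. Recovery is ester formed per milligram, divided by the matching vehicle value. Inhibition can survive detergent and dilution, but I don't know that for our compound, so I will first check that unwashed cells yield dose-dependent inhibition.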